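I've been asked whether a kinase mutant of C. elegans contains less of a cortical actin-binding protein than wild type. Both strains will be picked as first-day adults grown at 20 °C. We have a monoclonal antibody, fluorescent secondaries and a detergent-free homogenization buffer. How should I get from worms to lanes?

Most people would worry about developmental delay, but picking both strains at the same stage covers that.

What bothers me is that my target clings to things that a cleanup removes. If samples differ in how it clings, cleaning takes more from one than another. Rinsing seedling roots does this to clumping Bacillus strains: their thick biofilms shear off, and good colonizers count as mediocre.

My rinse would be the debris spin. Should the mutant hold more protein on sedimenting material, I'd report a loss that never happened. Should it hold less, I'd report a gain.

Even 1,000 rpm can pellet enough from a detergent-free worm homogenate, unequally between genotypes, to halve a band. I'll therefore boil 100 adults in 60 µl of SDS lysis and sample buffer and load a quarter, uncleared. I'll spin a matched homogenate as a fractionation, bring its pellet to the supernatant's volume, and blot equal volumes. Only a lower total will count as less protein.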